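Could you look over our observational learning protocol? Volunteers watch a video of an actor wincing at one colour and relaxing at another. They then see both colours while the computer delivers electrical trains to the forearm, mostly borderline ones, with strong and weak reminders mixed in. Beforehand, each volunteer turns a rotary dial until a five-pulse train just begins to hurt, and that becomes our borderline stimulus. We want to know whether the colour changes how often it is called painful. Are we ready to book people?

Correct the borderline stimulus first, because it will probably hurt on most trials. A train that people set themselves can feel considerably worse when imposed among painful ones. Even after aiming below threshold and removing two pulses, you could find about three quarters of trials called painful, leaving little room for the colour to add anything.

1. Use a scale from −50 (no sensation) through 0 (pain threshold) to +50 (worst imaginable pain).
2. Show a third, neutral colour during calibration so that it resembles the task.
3. Have volunteers dial a five-pulse train to −5 or lower, using 0.5 ms pulses separated by 5 ms.
4. At that current, give one pulse for weak reminders, seven for strong reminders and at most three for borderline trials.
5. Pilot the complete task, with the computer mixing the trains unpredictably. This step matters most, since ratings at the dial cannot reveal the shift. Calculate the fraction of borderline trials rated above zero for each colour, and aim for an average near 50%.
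6. If it is too high, try two pulses or a target of −10. Neither fix has been validated, so pilot again, and lengthen the strong train if it stops hurting.
7. Recalibrate between blocks, always giving both colours the same borderline stimulus. Log current, mean rating and fraction painful for each block.

Returning to the dial follows drift, but each new setting carries the bias again. Volunteers may choose ever higher currents, as though habituating, while their task ratings climb. If both rise, suspect that recalibration is overcorrecting.

Measure learning as each person's difference between colours, because distance from 50% also reflects calibration. The roles of control, predictability and sensitization have not been separated, and the evidence is mainly from healthy young adults, so let your own pilot determine the correction.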